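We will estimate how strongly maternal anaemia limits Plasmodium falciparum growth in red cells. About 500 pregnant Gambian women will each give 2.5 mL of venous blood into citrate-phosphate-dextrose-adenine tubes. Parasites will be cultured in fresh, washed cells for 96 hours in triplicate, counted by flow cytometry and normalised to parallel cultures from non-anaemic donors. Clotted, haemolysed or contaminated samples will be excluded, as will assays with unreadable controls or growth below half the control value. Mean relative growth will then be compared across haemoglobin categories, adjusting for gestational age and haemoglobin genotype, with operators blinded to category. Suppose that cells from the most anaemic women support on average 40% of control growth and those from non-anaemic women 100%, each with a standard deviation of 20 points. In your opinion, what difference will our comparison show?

The true difference is 100 minus 40, or 60 percentage points, but the comparison will include only assays that survive the exclusions. Removing clotted, haemolysed or contaminated samples, or runs with unreadable controls, should mainly cost numbers. Removing assays with growth below half the control value is different, because poor growth is the very effect being measured. Its importance depends on where that cutoff falls in each group.

Assume roughly normal distributions. For non-anaemic women, 50% lies 2.5 standard deviations below the mean, so only about 0.6% are lost and the mean barely moves, to about 100.4%. For the most anaemic women, 50% lies half a standard deviation above the mean, so about 69% are discarded. The remaining 31% are those whose cells support growth best. The mean of that upper tail lies about 1.14 standard deviations above the original mean, giving 40 plus 23, or roughly 63%.

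Blinding cannot prevent this, because the rule acts on the measured value regardless of who applies it. Triplicates will confirm the low growth before it is discarded, and adjustment for gestational age and genotype will not restore the missing women. The survivors will also have a narrower spread, so the biased result may look reassuringly consistent.

The comparison will therefore show roughly 63% against 100%, a difference of about 37 to 38 points instead of 60. The direction will be right, but the effect will be understated by more than a third, and about two thirds of the most anaemic group will be missing. The growth cutoff should be dropped for participant samples. Assay failure should instead be judged by criteria independent of their outcome, such as a minimum multiplication in the donor controls and a verified starting inoculum. With every low value from a valid run retained, the comparison should recover about 60 points.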